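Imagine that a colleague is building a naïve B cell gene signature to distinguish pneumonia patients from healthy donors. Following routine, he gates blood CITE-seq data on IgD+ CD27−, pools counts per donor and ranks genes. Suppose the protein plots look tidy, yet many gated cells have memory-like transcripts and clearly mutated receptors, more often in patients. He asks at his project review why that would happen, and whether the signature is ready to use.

He should first classify each gated cell from its RNA, protein and receptor data together, and calculate the memory share for every donor. That means recording both isotype and mutations, with memory cells as positive controls. Isotype overlooks unswitched memory, and a few mutations alone are inconclusive.

This CITE-seq gate can contain many memory-classified cells, and their share can change with disease. His signature could therefore reflect the mixture of cells. Tidy plots offer no reassurance, because they display the markers used for selection.

The reason is unsettled. Conventional markers may miss some memory cells, or CITE-seq may detect CD27 poorly. Labs also obtain different results, with fluorescence-sorted fractions appearing much cleaner, so he must rely on his own measurements.

He should review the CD27 staining. He can then pilot gates retaining CD20-low/mid, CD24-low/mid, CD21-mid cells and recheck purity and yield, but these lose cells and can leave the disease association untouched. The signature should wait until he has reranked the genes using only cells classified as naïve.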